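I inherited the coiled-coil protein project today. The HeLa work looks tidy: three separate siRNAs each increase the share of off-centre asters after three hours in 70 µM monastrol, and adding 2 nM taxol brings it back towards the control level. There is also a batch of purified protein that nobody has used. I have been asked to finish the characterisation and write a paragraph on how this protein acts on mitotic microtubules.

My first instinct is to call it a brake, since this phenotype has been linked to faster plus ends. But cells missing an assembly promoter can look the same, taxol response included. Three siRNAs only reassure me about specificity. So far I can claim involvement in spindle microtubule dynamics.

What I most need is independent evidence of direction. I'll give control and depleted cells an hour on ice, rewarm them, and follow prometaphase spindle volume, starting at zero to catch surviving remnants.

Alongside that, I'll try 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, at a level where buffer and BSA yield nothing. I'll watch absorbance at 340 nm and verify filaments under the microscope. A second run, with enough tubulin for controls to polymerise, will test inhibition.

If depletion delays regrowth and the protein drives polymerisation, I'll write "promotes assembly" despite the asters. Plus-end speed stays out until I have mitotic EB3 tracks.

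Support for this worry is narrow and other groups' findings differ, so I must see whether it applies here.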